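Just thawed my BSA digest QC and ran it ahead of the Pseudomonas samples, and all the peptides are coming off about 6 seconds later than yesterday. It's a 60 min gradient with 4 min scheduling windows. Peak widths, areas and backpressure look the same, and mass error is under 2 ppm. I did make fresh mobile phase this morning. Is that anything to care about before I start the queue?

No, go ahead and start the queue. A uniform 6 second shift on a 60 minute gradient is normal after making fresh mobile phase, and it uses only 5% of the 2 minutes you have on either side of a centered peak. With widths, areas, pressure and mass accuracy steady, there's nothing to adjust.

Run the BSA every eight to ten samples and at the end, as usual. I'd only revisit the windows if the shift keeps growing toward 30 to 60 seconds. Make sure today's mobile phase will last the whole queue, so you don't introduce another small shift halfway through.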